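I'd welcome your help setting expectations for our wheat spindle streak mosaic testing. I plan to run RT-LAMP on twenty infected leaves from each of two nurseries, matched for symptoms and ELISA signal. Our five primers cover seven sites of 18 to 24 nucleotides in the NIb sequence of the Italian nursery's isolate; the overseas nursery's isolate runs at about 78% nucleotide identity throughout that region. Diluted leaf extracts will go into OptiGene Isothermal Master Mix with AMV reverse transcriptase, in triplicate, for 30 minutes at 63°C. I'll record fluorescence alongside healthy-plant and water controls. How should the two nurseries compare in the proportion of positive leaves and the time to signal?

A misleading outcome would be clean negative controls, strong Italian positives, and overseas leaves scored as uninfected. None of those controls tests whether the primers bind the overseas sequence.

At 78% identity, each site of 18 to 24 nucleotides carries roughly four or five mismatches, or about thirty across all seven. LAMP can tolerate a few scattered mismatches, but it needs six core sites to cooperate and is particularly sensitive at the ends of the inner primers. Unusually conserved sites could rescue it, but divergence throughout the region makes that unlikely. Differences in titre or leaf inhibitors should be minor by comparison, given ELISA matching and dilution. ELISA detects coat protein, so it offers no assurance of primer compatibility.

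Most or all Italian leaves should therefore turn positive, at a rough estimate within 10 to 20 minutes. Few overseas leaves, and most likely none, should amplify within 30 minutes, with any signals late and inconsistent among triplicates. These would be false negatives. Before comparing nurseries, align both sequences and redesign against conserved sites or make a separate overseas primer set, then validate it on overseas leaves confirmed by RT-PCR.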